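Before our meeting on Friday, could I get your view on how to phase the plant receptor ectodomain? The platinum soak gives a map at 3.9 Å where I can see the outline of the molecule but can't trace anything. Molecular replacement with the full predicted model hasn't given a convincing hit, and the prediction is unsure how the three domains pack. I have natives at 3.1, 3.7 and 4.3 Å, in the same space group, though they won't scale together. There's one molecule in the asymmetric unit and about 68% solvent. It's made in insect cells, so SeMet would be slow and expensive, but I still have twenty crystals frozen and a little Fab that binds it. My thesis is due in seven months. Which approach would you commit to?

I'd commit to cross-crystal averaging, starting from the platinum phases. Natives that won't scale together provide independent information, and 68% solvent helps greatly.

Trim the prediction into three domains, dock each into the platinum map, and improve the phases by MR-SAD in Phaser. Average in DMMULTI or phenix.multi_crystal_average, starting with the non-isomorphous native closest in cell to the platinum crystal, even if it's the 4.3 Å one. Larger cell changes can mean shifted domains, which defeat a single operator. If connectivity improves, place each domain's cut-out density, or its model, in the other natives. Then average with a mask and operator per domain, extending gradually from 5 to 3.1 Å. Glycans appearing at predicted sites, absent from your model, will validate the map and anchor the sequence.

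Before Friday, compare the four cells, rule out alternative indexing and try domain-by-domain molecular replacement against the 3.1 Å native, which might solve it outright.

If nothing is traceable in six weeks, spend about eight crystals on tantalum bromide or iodide soaks. Keep the Fab in reserve, since it means new crystals, and skip SeMet.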